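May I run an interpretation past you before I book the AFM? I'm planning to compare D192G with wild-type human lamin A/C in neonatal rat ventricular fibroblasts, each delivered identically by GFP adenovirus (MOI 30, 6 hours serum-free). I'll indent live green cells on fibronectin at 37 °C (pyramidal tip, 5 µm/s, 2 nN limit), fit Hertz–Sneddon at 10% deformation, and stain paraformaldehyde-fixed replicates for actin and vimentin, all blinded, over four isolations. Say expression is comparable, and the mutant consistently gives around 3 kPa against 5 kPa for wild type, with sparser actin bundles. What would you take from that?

My first thought is whether the adenovirus could alter stiffness or spreading by itself. It could, but both groups receive the same vector, dose, GFP and serum withdrawal, and expression is comparable. To create a 40% drop, infection would have to affect the mutant group much more in every isolation, and I see little reason for that. A shared shift would affect comparison with uninfected cells while leaving your contrast meaningful.

I also wonder about the stiff substrate, since flatter wild-type cells might read artificially high. Fitting at 10% deformation keeps that contribution small and similar in both groups, far short of the roughly 1.7-fold difference, provided you probe equivalent regions. At these moduli, 2 nN should allow roughly a micrometre of indentation, enough to cover that fitting range.

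I would conclude that D192G makes these fibroblasts about 40% softer than wild-type lamin A/C does, as an apparent modulus at your loading speed. The sparser bundles fit an effect extending beyond the nucleus to the actin cytoskeleton, which supplies much of the stiffness at this depth. Disturbed coupling between nucleus and cytoskeleton is a plausible explanation, although these measurements alone would not prove it. I would book the AFM.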